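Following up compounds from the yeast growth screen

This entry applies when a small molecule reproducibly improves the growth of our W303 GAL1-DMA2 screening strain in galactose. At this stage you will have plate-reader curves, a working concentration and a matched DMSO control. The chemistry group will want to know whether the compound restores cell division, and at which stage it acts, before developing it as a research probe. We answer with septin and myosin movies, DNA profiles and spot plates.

Most people would first move everything into a BUD4-repaired strain, where split septin rings are stable. That can hide activity: hyperactive Tem1 rescues clearance and growth with either allele, but rescues division by cytometry only with W303's truncated one. Whether compounds share this dependence is unknown, so check each.

1. Test control and GAL1-DMA2 cells, with compound and DMSO, on both alleles. These eight conditions separate the compound's effect from the host's. Use matching tags, and avoid bud4Δ, which mimics a hit by clearing septins.
2. Collect spots and DNA profiles for all eight, because growth does not prove timely division. Induce 30 minutes before G1 release and watch for 1C or 4C into the second cycle.
3. Image all repaired conditions and both truncated GAL1-DMA2 conditions every two minutes. Log split, cleared or persistent collars, then constriction, because rescue can skip double rings.
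4. Verify the DMSO defect and summarize all readouts separately for each allele. Mixing hosts could send the chemists a complete rescue that no single strain showed.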